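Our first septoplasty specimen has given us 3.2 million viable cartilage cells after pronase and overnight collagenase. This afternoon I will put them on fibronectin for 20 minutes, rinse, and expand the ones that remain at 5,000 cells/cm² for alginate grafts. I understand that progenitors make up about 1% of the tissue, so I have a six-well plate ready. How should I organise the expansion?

Get six T75 flasks ready. Fibronectin also captures ordinary septal cells, so about half your digest may stick, roughly fifty times what you expect.

Calculate attached cells as 0.55 × viable input, allowing 35–70%. You should expect 1.76 million and make room for 2.24 million. Dividing by 5,000 cells/cm² gives 352–448 cm².

Save an unsorted aliquot first, and adjust the input accordingly. Afterwards, subtract the cells in the pooled supernatant and rinses from that input. Verify the difference under the microscope, because handling losses exaggerate it. Culture the unattached cells too.

Expect all three populations to grow similarly and become largely positive for CD44 and CD90. Attached cells have shown no matrix advantage, so unsorted digest is a reasonable default for your grafts. To decide, compare all three at one passage, measuring glycosaminoglycan and matrix staining after 21 days in alginate. Include collagens I and II and bone, fat and cartilage differentiation, since findings conflict on collagen and on unattached cells' potential.

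The evidence is limited and other laboratories' results are mixed, so check several donors yourself.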